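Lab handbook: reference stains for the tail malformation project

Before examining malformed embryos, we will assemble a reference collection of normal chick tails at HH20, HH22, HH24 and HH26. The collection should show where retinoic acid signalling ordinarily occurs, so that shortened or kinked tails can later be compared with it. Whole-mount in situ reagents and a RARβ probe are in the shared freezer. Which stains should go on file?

An in situ picture of signalling arises indirectly: retinoic acid switches on target genes, and we stain their transcripts. The picture therefore depends on the gene chosen. In normal late chick tailbuds, RARβ is faint although the pathway is active.

1. Stain tails at every stage for Crabp2. It gives a clear pattern that blockade reduces in most specimens, whereas a RARβ baseline could make healthy tailbuds look inactive.
2. Reserve RARβ for trunk neural tube. It reports well there, but that success does not validate it in the tail.
3. File images by stage, because the pattern changes. Crabp2 marks mesoderm progenitors at HH20 and HH22, reaches the neural chordoneural hinge by HH24, and appears in a few distal notochord cells by HH26. Annotate those last two simply as expression, since their individual dependence on retinoic acid is unconfirmed.
4. Record domains in words and outlines, because colour intensity does not measure retinoic acid concentration.
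5. Keep spare normal embryos so that staining conditions can be matched. Run every malformed tail for Crabp2 beside a normal one of the same stage.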